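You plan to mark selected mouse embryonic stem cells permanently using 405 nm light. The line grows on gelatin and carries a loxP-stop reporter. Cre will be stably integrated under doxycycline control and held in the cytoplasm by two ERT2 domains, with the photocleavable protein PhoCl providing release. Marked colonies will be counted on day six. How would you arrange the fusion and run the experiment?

Model answer: With two anchors to place, the important choice is how many breaks must occur before one enzyme is free. When a molecule needs several independent events, their probabilities multiply. If each succeeds 30% of the time, a design needing two delivers only 9%.

Placing an ERT2 on each side of Cre would require two PhoCl separations, and singly cut molecules would remain anchored. Many illuminated cells could then go unmarked. In stable, inducible HEK293T cells, that layout can photoconvert without detectable recombination. Incomplete cleavage is only a plausible explanation, because the failing version also lacks Cre's first 16 residues. For stem cells, this is grounds for suspicion, to be settled by reporter switching.

I would avoid both possible faults by building Cre-PhoCl-ERT2-ERT2, with full-length Cre, a free N-terminus and about seven glycine and serine residues between the ERT2 domains. One cleavage then removes both anchors. Some dark activity will remain and will rise with expression, so I would titrate a 24-hour doxycycline pulse from 2-10 nM, wash it out and illuminate promptly. On day six I would compare untreated, light-only, doxycycline-only and doubly treated wells, choosing the dose with the best background-subtracted light-to-dark ratio that still marks enough colonies.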